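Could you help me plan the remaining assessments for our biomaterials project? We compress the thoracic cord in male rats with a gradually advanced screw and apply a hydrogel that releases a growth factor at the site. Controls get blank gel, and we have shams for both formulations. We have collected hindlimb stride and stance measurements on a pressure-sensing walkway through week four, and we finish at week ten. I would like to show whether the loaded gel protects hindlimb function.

Your gel might preserve movement yet sensitize the paws, producing cramped, wide steps that make blank gel look superior.

1. Add tail flick and von Frey testing, scaled for rats, to all remaining walkway days.
2. At week ten, time continuous swims, where sore paws carry almost no weight.
3. Train and test on the rotarod only then, since ongoing training could become a second treatment.
4. Judge protection from those two tasks against corresponding shams.
5. Treat worse walking with better performance and hypersensitivity as possible guarding. That link remains tentative, so see whether non-sedating pain relief restores gait.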